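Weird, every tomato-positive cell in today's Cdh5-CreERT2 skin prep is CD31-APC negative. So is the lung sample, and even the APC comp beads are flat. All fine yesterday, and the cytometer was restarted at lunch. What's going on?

Most likely the red laser didn't come back properly after the restart, or its delay is off. Flat beads rule out your tissue prep, and tomato still looks fine because it uses a different laser.

Run the QC beads and check every red-laser detector. If all are flat, confirm that the laser is enabled and warmed up, check the sheath pressure, clear any bubbles and rerun QC to reset the delay. If a full restart doesn't help, call the core. If QC passes, check that yesterday's configuration, APC voltage and filter are in place, then run yesterday's APC beads or beads with another APC antibody. A signal there means today's CD31 antibody was omitted, wrong or bad, so restain.

Meanwhile, keep the cells dark and on ice. If the laser stays down, use another cytometer, or fix in 2% PFA for 15 minutes, wash and run tomorrow.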